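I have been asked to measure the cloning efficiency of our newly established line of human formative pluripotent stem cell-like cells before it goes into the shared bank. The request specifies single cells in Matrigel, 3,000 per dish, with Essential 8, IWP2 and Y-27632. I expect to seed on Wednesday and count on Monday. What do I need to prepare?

My first thought is that Y-27632 takes care of survival, as it does on flat plates. But cells this thinly spread in gel die even with it, and I could end up labelling a healthy line a poor cloner. Albumin is the addition that matters, since it gets survival to roughly where CloneR would.

So I need 100 mg of human serum albumin per 10 mL of Essential 8. After filtering, I'll add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. The cells go into that, then into an equal volume of Matrigel. Once it has set, each dish gets 3 mL of medium, and the supplements stay through Monday.

I can't assume the size of the benefit here, because labs get differing results. Three dishes with albumin and three without, from one batch of cells, will tell me. Each count divided by 30 gives percentage efficiency.

I'll order the albumin today, seed all six dishes, and record each efficiency with its medium in the bank entry.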